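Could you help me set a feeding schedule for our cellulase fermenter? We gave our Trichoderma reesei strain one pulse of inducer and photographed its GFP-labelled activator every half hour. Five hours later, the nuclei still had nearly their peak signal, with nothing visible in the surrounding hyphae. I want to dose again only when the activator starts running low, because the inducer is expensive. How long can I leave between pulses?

Most people would first time the pulses by the fading glow. That could leave you dosing late, because GFP can survive the activator's destruction and apparently stays inside these nuclei.

Repeat one pulse, freezing mycelium whenever you image. Extract cold with protease inhibitors and run equal loads on an anti-GFP Western blot, retaining the 27 kDa free GFP region. Divide the full-length signal by all GFP-specific signal in each lane. If this fraction stays high, use your images. If it drops, schedule from the loading-normalized full-length band, and check against cellulase transcripts.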